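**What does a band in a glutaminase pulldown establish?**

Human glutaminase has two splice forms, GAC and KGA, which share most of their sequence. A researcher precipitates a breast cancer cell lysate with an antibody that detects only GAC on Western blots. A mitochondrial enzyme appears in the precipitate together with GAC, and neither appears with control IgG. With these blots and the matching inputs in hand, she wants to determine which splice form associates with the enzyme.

1. Start with the routes by which the enzyme reaches the beads. As a simple accounting model, write its signal as S = N + aGp + bKq. Here N is background, G and K are the amounts of GAC and KGA, a and b are their captured fractions, and p and q are the partner signals carried per unit of each.

2. Subtract the IgG signal, which estimates N. The remainder is aGp + bKq. It can be positive even when p is zero, meaning that GAC carries no partner.

3. Ask whether the KGA term can be dismissed. Western blots test denatured protein, whereas b concerns native protein. A blank input cannot establish that K is zero either, since precipitation concentrates scarce proteins. Therefore, compare the antibody's target region across the forms, obtain a selective KGA detection antibody, and probe input, IgG and IP for both forms and the enzyme.

4. Notice that KGA in the IP remains ambiguous. The antibody might bind it directly, or it might travel in mixed oligomers with GAC.

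5. Set G to zero. This is the essential step: repeat the identical pulldown in a GAC-specific knockout that preserves KGA. Now S − N = bKq, and GAC cannot bring anything down. Knockdown would leave part of the GAC term standing.

6. Read the outcome. If KGA and the enzyme vanish from the IP but remain in the input, enzyme recovery depends on GAC. If both persist above IgG, the antibody cross-reacts. This says nothing about p, so the isoform is unresolved.

7. Compare K between inputs. If it rises in the knockout, cross-capture may be exaggerated. The model is qualitative, and subtracting knockout from wild type does not give GAC's share.

8. Resolve any ambiguity with another antibody validated by knockout IP, or separate pulldowns of comparably expressed tagged forms. Neither proves direct binding.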